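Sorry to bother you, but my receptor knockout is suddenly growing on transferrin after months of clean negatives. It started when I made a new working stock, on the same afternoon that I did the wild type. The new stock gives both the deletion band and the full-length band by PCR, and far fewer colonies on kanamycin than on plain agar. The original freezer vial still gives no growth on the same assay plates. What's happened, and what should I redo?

Your new stock has almost certainly picked up wild type, probably when you prepared the two together. A mixture explains both PCR bands, the lower count on kanamycin and the growth on transferrin. Your original vial is still behaving properly, so this is easy to put right.

1. Discard the new stock and anything grown from it. Don't try to rescue it on kanamycin when you have a clean source.
2. Streak a scraping from the original vial, without thawing it, onto kanamycin agar and pick three or four isolated colonies.
3. Check them by PCR alongside wild-type and no-template controls. You want only the deletion band. Primers within the deleted region give a more sensitive check for wild type.
4. Expand one verified colony and freeze several aliquots, using fresh medium and glycerol in case a shared bottle was the source.
5. Test one aliquot for no growth on transferrin and similar counts with and without kanamycin.
6. Repeat any experiments that used the mixed stock. Your earlier months of negatives still stand.

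Plate that afternoon's wild-type stock on kanamycin too, and remake it if resistant colonies appear, as the transfer may have gone both ways. Next time, label the tubes first and finish the knockout before opening the wild type.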